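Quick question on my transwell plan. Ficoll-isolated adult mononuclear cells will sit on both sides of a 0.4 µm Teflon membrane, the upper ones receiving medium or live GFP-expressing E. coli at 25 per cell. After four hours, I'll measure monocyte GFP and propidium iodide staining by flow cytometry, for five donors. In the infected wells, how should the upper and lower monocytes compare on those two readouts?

Your GFP signal reports bacteria associated with a monocyte, whether swallowed or stuck to its surface. E. coli are roughly 0.5–1 µm wide, so an intact 0.4 µm membrane should keep practically all of them above. Free GFP could cross, but it would be far too dilute to label the lower cells appreciably. Activation may shift autofluorescence slightly, though much less than a load of fluorescent bacteria would.

Propidium iodide, assuming you stain unfixed cells, reports damaged membranes. DNA from dead adherent bacteria could add signal, but each bacterial genome holds roughly a thousandth of the DNA in a monocyte nucleus, so it shouldn't mimic a brightly stained dead cell. Endotoxin and cytokines such as TNF will cross, which makes the lower cells exposed bystanders. They could suffer some death without any GFP, but four hours is early for that to produce much membrane failure.

You should therefore see a substantial GFP-positive monocyte population above and essentially background GFP below. Propidium iodide positivity should be higher above, probably modestly at this time point, with the lower monocytes near or slightly above their medium controls. Collect adherent cells from both compartments, and read any small rise below as an effect of soluble factors.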